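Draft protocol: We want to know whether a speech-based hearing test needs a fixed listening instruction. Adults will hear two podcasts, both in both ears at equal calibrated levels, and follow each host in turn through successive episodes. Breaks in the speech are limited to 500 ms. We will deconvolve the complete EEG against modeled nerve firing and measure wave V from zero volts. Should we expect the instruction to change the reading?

Comments: One might first suspect a loudness advantage for the target, but the calibrated levels exclude that.

Look instead at measuring a peak against a fixed reference. Its height then includes whatever lies underneath, and deconvolution can put slow activity there that really occurred at quite different times.

Your breaks supply that activity. Even 500 ms of silence evokes strong cortical offset and onset responses that vary with attention, and these are smeared into a drift through zero lag. So the reading may well change, in a direction you must determine from your data, and you could wrongly decide that the brainstem test requires an attentive patient. Different episodes add another discrepancy, even with the same host. With both problems controlled, expect no detectable change in wave V, although the evidence is limited. Revise as follows.

1. Use each passage once attended and once ignored, and counterbalance the order.
2. Filter the continuous EEG causally at 30–2000 Hz, then epoch and correct clock drift.
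3. Mark silences longer than 490 ms in each host's own audio.
4. Zero the EEG at every mark from either host, preserving the timing, and derive both responses from it.
5. Plot long negative lags with and without masking, and compare the 4–9 ms maxima only once the baselines agree.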